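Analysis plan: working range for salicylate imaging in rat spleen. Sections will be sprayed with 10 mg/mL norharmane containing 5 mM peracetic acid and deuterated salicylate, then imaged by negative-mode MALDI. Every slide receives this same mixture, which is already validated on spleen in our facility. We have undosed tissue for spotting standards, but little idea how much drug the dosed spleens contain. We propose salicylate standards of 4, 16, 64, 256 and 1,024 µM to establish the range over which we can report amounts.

The fourfold series will be used as proposed. Such spacing is risky when the quantity being varied is peracetic acid in the matrix. That additive alters crystal size and uniformity, and it helps over so narrow a range that large steps can miss the benefit. Here its concentration is fixed and already validated on this tissue. Only the analyte varies, and its response should rise steadily until it saturates, leaving no narrow optimum to skip.

Equal volumes of each standard and a solvent blank will be dried onto undosed spleen in triplicate before spraying. For each spot, we will divide the mean intensity at m/z 137.02 by that of the deuterated standard. We will fit this ratio against the amount deposited per unit area, inspect the residuals and back-calculate each standard.

The reporting range will cover the levels with acceptable accuracy and precision, and we will add standards if dosed sections fall outside the series. Fragmentation from m/z 137.02 to 93.03 will be used to confirm identity.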